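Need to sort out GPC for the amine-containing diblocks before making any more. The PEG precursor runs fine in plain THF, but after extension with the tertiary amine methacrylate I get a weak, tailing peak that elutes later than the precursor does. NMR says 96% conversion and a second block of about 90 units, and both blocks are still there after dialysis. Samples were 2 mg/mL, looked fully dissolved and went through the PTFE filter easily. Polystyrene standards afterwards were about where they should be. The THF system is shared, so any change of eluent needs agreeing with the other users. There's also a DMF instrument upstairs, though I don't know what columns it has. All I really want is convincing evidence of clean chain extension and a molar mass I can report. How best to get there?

Your amine block is almost certainly sticking to the column, which explains the weak, late, tailing peak. The synthesis looks fine, but NMR and dialysis can't exclude leftover PEG or homopolymer, so you still need a good trace.

Ask upstairs first about columns and additives. If they run DMF with about 10 mM LiBr on polar-compatible columns, typically at 50 to 60 °C, try the diblock and precursor there at 2 mg/mL. That often works and needs no eluent change.

Otherwise, agree a session with 2% v/v triethylamine in THF, the usual fix for these polymers. Spiking only the sample won't do. Check column compatibility, equilibrate overnight, purge the RI reference cell, recalibrate in that eluent and flush thoroughly afterwards. If your polymer has met acid, convert it to the free base first. If neither instrument is available, send samples out.

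For clean extension, overlay both traces from the same session and look for a single peak shifted earlier, with no precursor shoulder. Peak area should scale with concentration at a steady retention time. DOSY showing both blocks diffusing together is good supporting evidence.

Report Mn from NMR, using the PEG signal as your reference, and give GPC dispersity and apparent Mn against PMMA standards, stating the eluent.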